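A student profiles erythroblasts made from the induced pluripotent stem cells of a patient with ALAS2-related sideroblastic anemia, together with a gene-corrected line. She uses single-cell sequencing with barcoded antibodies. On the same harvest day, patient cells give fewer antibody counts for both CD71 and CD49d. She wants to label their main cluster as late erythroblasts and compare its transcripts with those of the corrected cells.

**Do two agreeing antibodies justify her label?**

No. Heme deficiency with iron loading can lower both signals in immature cells.

**What should decide it?**

She should score blinded cytospins for nuclear condensation and size, then restage after differentiation with 1 mM 5-aminolevulinic acid. More mature forms after this bypass support a heme-dependent defect. Evidence for the reversal is limited, so her own slides must decide.

**Which cells should be her transcript control?**

She should harvest corrected cells earlier, when they look no more mature than the patient's, without matching on antibody counts.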